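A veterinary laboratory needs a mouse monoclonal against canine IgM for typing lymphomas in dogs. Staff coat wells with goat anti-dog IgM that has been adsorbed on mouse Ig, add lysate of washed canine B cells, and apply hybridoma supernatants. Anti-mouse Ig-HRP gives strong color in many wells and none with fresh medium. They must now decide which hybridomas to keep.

**1. Does strong color establish binding to canine IgM?**

No. Mammalian μ chains share epitopes, and an adsorbent consisting mainly of IgG can leave antibodies against them in the serum. The coat may therefore catch mouse IgM of any specificity. The slim evidence concerns anti-human IgM, so staff should check their anti-dog serum by adding irrelevant mouse IgM to coated and uncoated wells without lysate. Color confined to coated wells indicates cross-capture.

**2. Which change helps most?**

They should add duplicate plates read with protein G-HRP, which does not detect mouse IgM. These require a F(ab')2 coat, as protein G recognizes intact goat IgG. Lysate alone and irrelevant IgM should both give background, whereas a known mouse IgG against dog IgM should give color.

**3. How should the hybridomas then be sorted?**

Those positive with both conjugates, and negative once lysate is omitted, advance to confirmation on purified canine IgM and on cells that express or lack it. All hits are isotyped, which rescues weak IgGs missed by protein G. IgM clones must be judged on antigen coated straight onto plastic.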